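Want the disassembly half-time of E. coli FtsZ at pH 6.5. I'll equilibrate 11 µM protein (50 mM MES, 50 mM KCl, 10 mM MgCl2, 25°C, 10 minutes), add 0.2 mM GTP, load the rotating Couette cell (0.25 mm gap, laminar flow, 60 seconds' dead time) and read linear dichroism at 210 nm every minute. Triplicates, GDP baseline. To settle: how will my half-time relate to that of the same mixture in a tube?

The half-time should be about the same as in the tube, counting both from GTP addition.

FtsZ filaments turn over within seconds to tens of seconds and persist until GTP runs low, so hydrolysis sets the clock. I have about 18 GTP per FtsZ. At roughly 1–2 per FtsZ per minute, that gives around 10–20 minutes, long enough for the dead time and one-minute readings.

Could shear break filaments and speed things up? Assuming a typical shear rate of a few thousand per second, the stress is a few pascals, putting very roughly a tenth of a piconewton on a filament a few hundred nanometres long. That is too little to compete with the breakage that hydrolysis already causes. The flow aligns the filaments while leaving GTP consumption essentially unchanged.

Linear dichroism favours longer, better-aligned polymers, so the signal may fall slightly ahead of polymer mass, but both collapse as GTP runs out. I'll subtract the GDP baseline, find where the signal reaches half its plateau, and include the 60 seconds.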